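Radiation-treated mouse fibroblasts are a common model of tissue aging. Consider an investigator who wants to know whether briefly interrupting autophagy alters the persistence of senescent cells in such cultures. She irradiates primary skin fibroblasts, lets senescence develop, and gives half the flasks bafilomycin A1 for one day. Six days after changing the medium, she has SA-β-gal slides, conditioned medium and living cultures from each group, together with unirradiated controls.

The autophagy inhibitor acts on the lysosome, the very organelle that supplies the staining enzyme. Washing does not guarantee recovery. SA-β-gal can stay almost blank for a week in cells that otherwise remain senescent in appearance, so it must not be a required marker.

Instead, expose living cultures to EdU for 24 hours, fix them, and immunostain for p21. Score a cell when it lacks EdU and exceeds the control 95th percentile for both area and p21. Report the percentage and the number per flask.

Measure DNA content in ethanol-fixed cells with propidium iodide and RNase, collecting at least 10,000 events and setting common gates from the control 2C peak. Cells above 4C provide supporting evidence, but fibroblasts often arrest at 2C or 4C, so imaging should carry the conclusion.

Lasting interference is documented mainly in a human colon cancer line, and its extent in mouse fibroblasts is uncertain. Confirm that imaging and staining broadly agree after radiation alone. If only the stain falls after bafilomycin, suspect the assay.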